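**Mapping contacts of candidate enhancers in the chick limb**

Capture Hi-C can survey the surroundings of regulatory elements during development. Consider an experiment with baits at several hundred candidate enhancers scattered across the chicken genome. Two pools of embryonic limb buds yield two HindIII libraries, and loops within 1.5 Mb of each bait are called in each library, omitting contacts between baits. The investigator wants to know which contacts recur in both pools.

The decisive step is to let the data define a match. For every call, record the distance to the closest call from the same bait in the other pool. Set a tolerance from the resulting distribution, with 20 kb as the starting value, and retain calls that have a partner within it. For each pool, report matched calls divided by total calls, both at zero distance and at the chosen tolerance.

Requiring identical fragments undercounts recurrence because a library contains only a sparse sample of ligation products. Chance can move a peak by several fragments even in excellent material. Exact agreement also reflects the software, ranging from below one in ten for ChiCMaxima to around one in two for GOTHiC. The most consistent caller does not necessarily find the most meaningful loops.

Tolerance raises agreement at the cost of resolution, since a 20 kb neighborhood may contain several regulatory elements. Experience across laboratories is uneven, so verify the choice by superimposing quantile-normalized, smoothed bait profiles and checking that paired calls mark one peak.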